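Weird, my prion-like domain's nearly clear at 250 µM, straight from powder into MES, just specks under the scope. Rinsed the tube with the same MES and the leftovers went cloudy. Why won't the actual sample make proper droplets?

My best bet is that 250 µM is too concentrated, and your rinse diluted it into the right range. A sticky domain dissolved straight from powder can stall as tiny, nonfusing droplets that scatter little light, so it looks nearly clear even far above saturation. Dilution can then enlarge them and turn it cloudy.

Not every domain does this, and acid from the powder could look much the same. HPLC-purified material often carries TFA, which at 250 µM protein can overwhelm dilute MES and leave the domain charged enough to stay dissolved. The rinse had far less acid, so it would have stayed at the right pH and condensed.

Spot a little sample on narrow-range pH paper beside fresh MES. Then dilute a few microlitres fivefold in MES and watch under the scope for several minutes.

- If the pH is low, bring it back with small additions of 0.5 M MES at your target pH. Droplets appearing would point to acid.
- If the pH is right but dilution gives droplets, suspect stalling and work at the lower concentration. Leftover salt or denaturant could also keep it soluble, so desalt if the powder carries any.
- If neither applies, the specks may be undissolved protein. Spin and check the supernatant's A280 to see how much went in.

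Look at the cloudy rinse too, since aggregates also scatter light. If it contains round droplets, you need much less than 250 µM.

Next time, try twofold steps from 12.5 to 100 µM in 50 mM MES and check the final pH. The window can be narrow, so choose by droplet size and fusion rather than cloudiness. Should that fail, dissolve in 6 M guanidine hydrochloride, exchange into a buffer where the domain stays soluble, and dilute into MES to start droplets.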